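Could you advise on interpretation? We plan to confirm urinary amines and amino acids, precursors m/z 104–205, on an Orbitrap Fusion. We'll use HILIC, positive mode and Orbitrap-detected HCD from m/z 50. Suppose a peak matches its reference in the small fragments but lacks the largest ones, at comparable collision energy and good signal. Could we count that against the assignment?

Your argument rests on absences at one end of a scan, and an instrument can miss ions that its nominal range includes. On a Fusion, HCD fragments above roughly five times the first mass can be weak, probably through poor transmission. Labs differ on this, so people with heavier metabolites should check standards, starting near m/z 85 and collecting smaller fragments separately.

With a start of 50, however, that loss needs fragments above about 250. Your heaviest precursor is 205, and its fragments are lighter still.

So yes, the missing peaks would count against the assignment. Consider an isomer, compare retention time and spectrum with the authentic compound as usual, and keep the first mass at 50.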